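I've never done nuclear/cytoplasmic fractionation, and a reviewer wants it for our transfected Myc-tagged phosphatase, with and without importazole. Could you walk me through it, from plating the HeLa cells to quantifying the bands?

1. Seed 500,000 HeLa per 6 cm dish and transfect the next day. In parallel, express a non-nuclear Myc-tagged control from the same promoter.
2. After 24 hours, give each construct 40 µM importazole or DMSO for four hours.
3. Scrape into cold PBS and pellet. Keep everything cold.
4. Pipette five times in 300 µL PBS with 0.1% NP-40 and protease inhibitors. Save 75 µL as input.
5. Spin for ten seconds at 10,000 g. Keep the supernatant as cytoplasm.
6. Wash the nuclei once in that buffer and resuspend in 225 µL.
7. Add Laemmli buffer to everything, sonicate nuclei and input, and boil.
8. Blot equal volumes for Myc, tubulin (cytoplasmic marker) and lamin A/C (nuclear marker).
9. Using unsaturated, background-subtracted Myc bands, calculate nuclear/(nuclear + cytoplasmic) across three independent experiments.

Importazole can lower transfected protein levels, weakening both bands even when import is blocked. This isn't universal, so check both constructs' inputs. Infer impaired import only if nuclear loss exceeds any overall decline.

Practice on untransfected cells until the markers separate cleanly.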